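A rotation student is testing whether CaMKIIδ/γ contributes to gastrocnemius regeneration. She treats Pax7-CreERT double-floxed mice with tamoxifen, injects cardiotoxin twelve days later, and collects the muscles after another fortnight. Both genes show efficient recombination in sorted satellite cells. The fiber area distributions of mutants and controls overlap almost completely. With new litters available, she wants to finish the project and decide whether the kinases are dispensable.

**1. How can such overlapping distributions arise even if the kinases matter?**

They can arise because repair begins with protein made before the deletion. Quiescent satellite cells can retain CaMKII for at least three months, and established fibers still have intact genes. The mutants therefore behave much like controls, and extending the wait does not reliably help.

**2. What should she do with the new litters?**

She should use one round of regeneration to dilute the protein and supply knockout nuclei, then measure the next round. All genotypes, including Cre-only controls, receive identical treatment.

She starts tamoxifen at four weeks of age, giving six consecutive daily doses and then weekly doses until week 8 of the experiment. Older animals would need a pilot. She injects cardiotoxin at week 8 and lets the muscle rebuild until week 16.

Next, she isolates myoblasts from the injured muscles of a separate cohort and compares CaMKII with controls by western blot. Residual signal means pausing to check for fibroblasts or cells that escaped recombination. That cohort also provides fiber sizes and Pax7-positive counts to reveal existing deficits. She differentiates some myoblasts and counts nuclei per myotube, since an overall fusion index can conceal a shortage of large myotubes.

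With depletion confirmed, she reinjures the same muscle in the remaining six to eight mice per group. She measures fiber area over whole sections 14 days later.

**3. What could she then conclude?**

A modest decrease, on the order of 10–15%, would support a role in regenerative growth. It would not demonstrate a stem-cell-specific or self-renewal defect, because the fibers also carry the deletion and CaMKII probably acts in growing myotubes. The expected size rests on little evidence and may vary with muscle or sex. Persistence is also a preliminary finding, which she can check in freshly sorted cells before any injury.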